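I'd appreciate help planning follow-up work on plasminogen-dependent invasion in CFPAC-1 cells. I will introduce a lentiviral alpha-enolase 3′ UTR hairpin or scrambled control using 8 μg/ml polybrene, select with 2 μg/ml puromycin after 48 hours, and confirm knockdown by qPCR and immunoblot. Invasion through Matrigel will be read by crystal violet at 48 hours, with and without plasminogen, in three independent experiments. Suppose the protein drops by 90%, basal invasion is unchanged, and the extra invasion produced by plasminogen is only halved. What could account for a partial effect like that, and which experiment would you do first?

The likeliest explanation is that alpha-enolase supplies only part of the cells' plasminogen-binding capacity. The other main possibility is that its surface pool has fallen much less than the total. I would first repeat the invasion assay in scrambled and knockdown cells, with and without plasminogen, adding an anti-alpha-enolase antibody that blocks plasminogen binding or its isotype control.

Cells can also bind plasminogen through annexin A2–S100A10, cytokeratin 8, Plg-RKT and other proteins, so losing one receptor need not abolish the response. Alpha-enolase is also very abundant, and only a small fraction sits on the surface, so the remaining 10% could still supply a useful amount.

Could the hairpin be acting through an unintended gene? Unchanged basal invasion argues against a general effect on growth or motility. It would have to hit something specific to plasminogen use, such as urokinase or its receptor, which is much less likely than the loss of a known plasminogen receptor having this effect. It doesn't change my first choice, and the antibody in scrambled cells tests enolase's role independently anyway.

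If the antibody removes much of the response left in knockdown cells, residual surface enolase is responsible. If it brings scrambled cells down to about the knockdown level but does nothing further in knockdown cells, the remaining half is probably enolase-independent, and S100A10 would be a sensible next candidate.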